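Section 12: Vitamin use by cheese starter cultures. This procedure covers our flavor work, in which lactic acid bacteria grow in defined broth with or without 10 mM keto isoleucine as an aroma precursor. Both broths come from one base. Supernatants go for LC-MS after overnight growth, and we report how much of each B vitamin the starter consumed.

1. Assay riboflavin in each completed broth at inoculation. Keto isoleucine can deplete it without cells, possibly by over half, although this is unverified in our broth.
2. Include labeled riboflavin, because ion suppression can imitate loss.
3. Do not use thiamine as a proxy. It stays nearly constant despite forming adducts.
4. Incubate sterile portions alongside the cultures to estimate further chemical loss.
5. Subtract the final concentration and that loss from each broth's own starting value. Starting from the base would count vitamin the bacteria never received as consumed.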